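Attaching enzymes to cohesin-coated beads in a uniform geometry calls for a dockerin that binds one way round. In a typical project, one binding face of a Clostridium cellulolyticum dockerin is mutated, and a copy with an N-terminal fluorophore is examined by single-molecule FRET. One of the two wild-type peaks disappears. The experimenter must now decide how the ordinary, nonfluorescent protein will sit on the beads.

The histogram tests mutation and fluorophore together. A terminal dye can selectively weaken one orientation, sparing its peak in wild type but erasing it in a mildly impaired mutant. On the beads, that orientation could still be the majority.

Measure the mutant both with and without dye by an independent method, such as force spectroscopy when the orientations give distinguishable traces. For the targeted fraction f, compare the odds f/(1−f) between the two samples. Their ratio measures the dye's bias, and the unlabeled fraction is the one to use for the beads.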